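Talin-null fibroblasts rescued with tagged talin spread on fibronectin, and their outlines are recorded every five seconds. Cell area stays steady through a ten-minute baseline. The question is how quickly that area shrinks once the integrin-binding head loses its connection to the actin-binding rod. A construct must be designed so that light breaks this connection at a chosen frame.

Area depends on loaded links, so the joint must first hold. Survival under load is exp(−t/lifetime). AsLOV2-Zdk2 lasts about 170 seconds at 11 pN in darkness, so roughly 70% of links survive a minute.

Area then falls only if links separate. Tension does not guarantee that for PhoCl or PhoCl2c, which can fail in talin under roughly 300 times more intense light than AsLOV2 needs.

Finally, separated links must stay apart between pulses, which favors slow rebinding. Therefore, split talin after residue 447, join it through AsLOV2(V416L)-Zdk2, and pulse repeatedly at 458 nm, starting near 3 mW/cm².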